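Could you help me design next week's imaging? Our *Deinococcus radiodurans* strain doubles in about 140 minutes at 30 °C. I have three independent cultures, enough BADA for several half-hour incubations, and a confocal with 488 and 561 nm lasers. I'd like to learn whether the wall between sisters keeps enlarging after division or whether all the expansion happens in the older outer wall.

Get some Nile Red first. BADA should leave the wall between sisters essentially dark despite its growth, so green intensity cannot answer your question. However, the lasting boundary between labeled and unlabeled wall can.

1. Give exponential cells 30 µM BADA for 15 minutes, then include 15 µM Nile Red for another 15. Wash.
2. Examine an aliquot for complete green rims and red-only septa. Do check, as this expectation rests on little evidence.
3. Incubate the remainder for 140 minutes, verify doubling, and image again. Avoid two-laser movies, which can halt growth.
4. Across your cultures, pick 40–50 newly split, symmetric pairs per time point, all lacking new ingrowth.
5. Fit ellipses to the membranes. Measure one sister's green wall and red-only septum initially, then both kinds of wall around an entire daughter pair. Leave out the newest septum.
6. Compare times by Mann–Whitney test.

Assuming BADA remains where it was deposited, a red-only gain means the former septum enlarged, while a green gain means the older outer wall did.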